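Why would a column designed to remove DNA leave some behind? In sputum, the leftover DNA belongs to bacteria, whose sturdy walls probably withstand a solution intended for human cells. The column can capture only what has been let out, so researchers first crack the bacteria with beads.

Microscopists have a related puzzle. In preserved rat brain, an antibody used to outline blood vessels often skips the stretches most closely wrapped by supporting cells, possibly because the wrapping excludes it. In both cases, the best-protected material seems to slip past the method.

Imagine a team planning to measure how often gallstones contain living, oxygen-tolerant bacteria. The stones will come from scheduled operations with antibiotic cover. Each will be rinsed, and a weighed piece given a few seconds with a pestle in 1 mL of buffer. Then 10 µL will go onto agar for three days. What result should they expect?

They too are seeking something encased, and such searches tend to come up short. The stone corresponds to the wall or wrapping, and its fragments may keep bacteria from ever meeting the agar. We should suspect that the percentage will be too low, with lightly colonized stones passing as sterile. There is no convenient substitute label here, and smashing the bacteria would defeat a culture.

Kidney stones suggest a way through. They can yield so few colonies that the crushing method decides whether anything grows, and one brief bead beating appears to set free more organisms than it kills. Gallstones differ in composition, so the benefit needs testing. The team should randomly assign equal-weight pieces to the pestle or to 15 seconds with metal beads at about 8,000 rpm, keeping volumes equal and including blanks. If trapping matters, beating should produce extra positives, especially ones with only a few colonies.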